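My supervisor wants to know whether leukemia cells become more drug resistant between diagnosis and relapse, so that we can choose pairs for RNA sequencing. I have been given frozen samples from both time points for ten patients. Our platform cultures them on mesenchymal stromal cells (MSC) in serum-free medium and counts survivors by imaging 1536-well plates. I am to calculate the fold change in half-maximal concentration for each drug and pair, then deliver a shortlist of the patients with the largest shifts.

I should suspend both samples of every pair in MSC-conditioned medium, and calculate fold changes only from screens whose stroma held. In fresh serum-free medium, primary leukemia cells can pull the feeder layer into clumps that the software cannot count. If that happened to just one member of a pair, I could get a large false shift. Choosing the biggest shifts would then favor failed cultures, and we would sequence the wrong patients. Treating both samples identically is not enough, since even aliquots of one sample can behave differently.

I need to start separate MSC dishes in growth medium about six days before each thaw. Three days before it, when they cover about 70% of the surface, I will wash them with PBS and give them screening medium. The assay plates get seeded one day before, with 900 washed MSC in 4 µL of fresh screening medium per well.

When I thaw, I will take the medium off the dishes, pellet any stray MSC, and suspend the leukemia cells in the supernatant without storing or diluting it. Each well gets 5,000 cells in a gentle 2 µL addition to the medium already there, so one third ends up conditioned. I will dose in minimal volume at 24 hours and image 72 hours afterward.

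Some layers may still fail. I will look for holes and clumps in cocultures before dosing and at readout, and check vehicle wells for depleted MSC and erratic replicates. Any strongly detached screen gets repeated before I divide its pair's relapse value by the diagnosis value.

Conditioning does not appear to alter drug responses, but that rests on little evidence. I will test several spare samples in both media and confirm that, with intact layers, final viability and potencies agree about as well as independent repeats. Only shifts clearly beyond that repeat variation belong on my shortlist.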